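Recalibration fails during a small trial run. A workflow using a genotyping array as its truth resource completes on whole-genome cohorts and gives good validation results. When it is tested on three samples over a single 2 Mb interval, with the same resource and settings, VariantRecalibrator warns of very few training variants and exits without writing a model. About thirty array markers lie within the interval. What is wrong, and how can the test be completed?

The trial is too small, and your workflow is probably fine. VariantRecalibrator fits a Gaussian mixture that generally needs thousands of training variants. You have thirty at most, since only markers called as variants in your three samples count.

To finish the test, run ApplyVQSR on that interval of a successful cohort's raw VCF, using its existing recalibration and tranches files. Those files must match the callset, because scores are looked up by site. To test model building too, give VariantRecalibrator a genome-wide, sites-only VCF from that cohort.

If the three samples must run end to end, bypass VQSR and hard filter with VariantFiltration. Setting --max-gaussians to 1 or 2 sometimes rescues small datasets, but any model from thirty sites would only show that the commands run.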